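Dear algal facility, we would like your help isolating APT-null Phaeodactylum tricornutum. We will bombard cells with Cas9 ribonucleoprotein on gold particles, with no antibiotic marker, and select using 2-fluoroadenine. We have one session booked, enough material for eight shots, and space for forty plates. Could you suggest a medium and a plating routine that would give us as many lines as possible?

Thank you for the details. You are choosing a medium for rare cells that won't exist until the day of the experiment. That usually forces people to rely on biochemical expectations or on the unedited strain, and both can give the wrong answer about what helps a new mutant grow.

For APT, both argue against adenine: knockouts can make their own purines and lack the enzyme that salvages it, while wild-type cells are harmed by it. Following that argument would probably cost you lines from your only session.

Adenine in fact substantially improves knockout recovery on 2-fluoroadenine, and the selection still works. The explanation is unknown. The direct evidence is limited and comes from electroporated cells, so we can't promise the same gain after bombardment, but we recommend including it.

We suggest half-salinity L1 agar with 1.53 mg/L 2-fluoroadenine (10 µM) and 5 mg/L adenine as free base. Rest the cells for two days before plating at several densities. Use one shot as a guide-free control, and divide it and one editing shot between plates with and without adenine. The control should stay clear, and confirmed knockout counts will measure any benefit. Put all six remaining shots on the supplemented agar.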